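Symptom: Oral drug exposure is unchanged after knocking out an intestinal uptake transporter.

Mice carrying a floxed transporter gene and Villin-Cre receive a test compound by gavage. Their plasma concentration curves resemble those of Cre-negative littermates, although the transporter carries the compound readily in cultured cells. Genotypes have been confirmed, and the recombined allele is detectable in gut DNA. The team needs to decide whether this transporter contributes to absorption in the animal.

Possible cause: Plasma exposure sums uptake along the gut, so patches of unrecombined epithelium may absorb enough to hide a real contribution. Detecting the recombined allele cannot exclude them. Villin-Cre lines differ: at the Lsd1 locus, Tg(Vil1-cre)20Syr can miss up to about two-fifths of the lining, whereas JAX 021504 can delete throughout.

Remedy:

1. Look up the exact allele or stock number of your driver.
2. Immunostain rolled duodenum, jejunum, ileum and colon from several knockouts for the transporter. If stroma does not express it, use control gut to verify the stain.
3. Wherever the protein is normally present, divide positive crypt-villus units by all units examined, keeping animals and segments separate.
4. If patches recur, switch drivers and validate again before breeding a dosing cohort. Aim for almost none, because no safe level is known.
5. Repeat the dosing, then stain those animals too.

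Caution: The evidence for masking comes from one gene, and experience elsewhere is inconsistent. Floxed alleles also recombine differently, so test even JAX 021504 with yours.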